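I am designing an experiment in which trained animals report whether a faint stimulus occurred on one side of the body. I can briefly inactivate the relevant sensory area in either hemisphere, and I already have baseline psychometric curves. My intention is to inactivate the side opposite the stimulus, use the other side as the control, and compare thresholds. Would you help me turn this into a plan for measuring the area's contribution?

Build the plan around three inactivations: contralateral, ipsilateral and both together. Suppressing one hemisphere can tilt the decision itself, toward "no" contralaterally and "yes" ipsilaterally. The ipsilateral side therefore cannot be assumed neutral, and subtracting it can inflate the deficit. Suppressing both can restore the balance while still removing the sensory signal.

1. Map both representations, and confirm by recording that each is suppressed equally whether targeted alone or together.

2. Mix the three conditions with sham and unperturbed trials across all intensities, including blanks.

3. Fit a logistic curve of "yes" reports against intensity for each condition. Its intercept measures bias and its slope measures sensitivity. Threshold confounds the two.

4. Relative to unperturbed trials, test whether intercepts and false alarms move oppositely under the unilateral conditions and recover under the bilateral one. This check matters because the evidence is thin and laboratories disagree.

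5. If they recover, estimate the area's contribution from the bilateral slope reduction, which unilateral curves may not reveal.

Plan enough animals to resolve an effect that is only a fraction of the contralateral deficit.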